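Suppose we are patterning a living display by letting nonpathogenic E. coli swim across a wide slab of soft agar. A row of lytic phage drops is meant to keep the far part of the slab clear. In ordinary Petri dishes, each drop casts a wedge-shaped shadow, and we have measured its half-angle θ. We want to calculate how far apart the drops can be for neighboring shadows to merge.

The usual calculation takes shadow width as w = 2x tan θ at distance x and sets it equal to the spacing. Its flaw is assuming that the edges keep their direction, which makes any spacing appear sufficient eventually.

Derive their direction instead. Cells consuming attractant a drift at χ∇ln[(1+a/a₋)/(1+a/a₊)], where χ measures responsiveness and a₋ and a₊ delimit sensing. Lysis removes consumers, so a stays high within a shadow. Hence the flanks turn inward and can reconnect, leaving only a narrow moving infection. Widely spaced shadows may never merge.

A reaction-diffusion-advection model follows from the same biology.

1. Attractant steers while nutrient R supports growth, so each requires its own field. Collapsing them restores the erroneous straight edges.
2. Lysis follows a delay. A chain of L equal exponential stages has coefficient of variation CV = 1/√L, so choose L ≈ 1/CV² from measured latent periods. Setting L = 1 can erase closure. These first two choices are decisive.
3. Starvation slows phage production. Thus use lysis rate ηf and burst size 1+βf, where f = R/(R+K) and K gives half-maximal growth.
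4. Infected cells remain active, so they swim and consume, although they stop dividing.
5. Virions are discrete, so suppress their reactions smoothly below one per grid cell.

Calibration needs enough distance to reveal the turn. Passage edge cells until speed stabilizes, inoculate near a 24-cm plate's corner, place phage about 2 cm ahead, and overlay mineral oil. Repeat across phage doses. Collect about 48 hours of images and subtract successive frames to locate the front. Treat its gap as steady only when width is constant and infection matches front speed.

Fit χ and bacterial diffusion to that speed, verify the evolving shapes, then predict and test a two-drop layout without adjustment. The maximum single-shadow width gives only a starting guess for spacing, since merged shadows may also close and colliding infected fronts can lose transport. The calculation holds for days on uniform agar and omits resistance and temperate phage.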